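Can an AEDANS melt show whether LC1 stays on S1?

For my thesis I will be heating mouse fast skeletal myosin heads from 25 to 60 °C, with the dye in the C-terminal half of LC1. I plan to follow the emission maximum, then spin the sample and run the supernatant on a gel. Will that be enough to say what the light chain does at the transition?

No. Labelled skeletal heads give a blue step, which people tend to read as burial, but free labelled LC1 is itself about 5 nm bluer than bound. The direction fits either explanation.

Your gel won't choose between them. Expect something like half the light chain to stay soluble, while dye on the remainder could be getting buried. The spin can't date the release either, because it depends on the heavy chain aggregating first.

Start by measuring your own free LC1. Get rid of unreacted dye, which can pull the spectrum red. Take repeat scans alongside unheated S1, keeping site, buffer and temperature the same, and then melt the LC1 alone.

If it never goes bluer than unheated S1, release alone won't explain the step, so look into burial or aggregation. If it does, you have shown that release is a possibility. You would still need independent evidence that the right amount comes off at the right time. Without that, write in your thesis that the label's environment changes on heating, through release, burial or both.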